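A soil ecologist would naturally assume that less carbon dioxide from organic matter means less decay. After a dose of sugar, though, that gas can decline while ammonium production increases. The microbes may have changed fuel, and carried on breaking down the old matter to get its nitrogen.

A worm geneticist might equally trust HIM-3, a protein that marks cells entering meiosis. In one double mutant it is undetectable, although nuclear shape and other markers show that entry occurs. The reason is unknown.

Whatever their mechanisms, both manipulations let a process go on without its usual announcement.

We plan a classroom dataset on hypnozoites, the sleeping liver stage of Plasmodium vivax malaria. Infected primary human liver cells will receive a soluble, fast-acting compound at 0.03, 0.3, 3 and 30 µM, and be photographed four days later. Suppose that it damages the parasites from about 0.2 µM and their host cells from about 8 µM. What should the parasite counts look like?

The photographs record damage only through a later event, which the compound could also affect. An injured parasite has to be cleared away, much as decayed carbon has to be respired or a marker displayed. Clearance often fails at toxic doses, possibly because it relies on the host's own disposal processes.

Expect little change at 0.03 µM, a fall through 0.3 and 3 µM, and quite possibly a rebound at 30 µM, whose size can't be predicted. Students shown only the top dose could reject a selective compound, as can happen in screens run solely at 10 µM. Have them count host nuclei in every well and check that any rebound coincides with host damage. Wells missing roughly 20% or more should be marked unresolved, even if full of parasites. The verdict must come from tenfold and hundredfold lower doses, with repeatable inhibition where the nuclei are spared.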